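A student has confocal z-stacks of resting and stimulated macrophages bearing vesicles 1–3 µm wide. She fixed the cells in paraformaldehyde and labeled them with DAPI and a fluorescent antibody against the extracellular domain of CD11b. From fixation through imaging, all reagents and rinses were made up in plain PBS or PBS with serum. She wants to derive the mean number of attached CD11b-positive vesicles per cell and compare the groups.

A hasty answer that doubled her counts to allow for permeabilization losses would correct for a treatment these cells never received. Following a vesicle from fixation to the image shows why.

First, suppose a cell carries N positive vesicles when fixed, and a fraction r survives processing. The expected count is C = r × N.

Second, ask what lowers r. An antibody against internal cargo needs the membrane opened, and the detergent used can detach large vesicles even after fixation. Such experiments call for very dilute detergent, and may still lose about half their vesicles during staining.

Third, look at her preparation. The epitope faces outward, and none of her solutions contained detergent. Detergent stripping therefore contributes nothing to r. She needs neither a permeabilization step nor a correction borrowed from one, and ordinary counting is appropriate.

Fourth, define what gets counted. She should choose fields without regard to vesicle abundance and work through each complete cell's stack. Each attached, positive vesicle above 0.5 µm is scored once, however many slices it spans. Bodies containing DAPI-positive nuclear fragments are excluded.

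Fifth, average the observations. For a coverslip with n scored cells and V vesicles in total, the mean is m = V/n. Cells without vesicles belong in n. Because cells do not secrete in synchrony, she should also give f = k/n, where k is the number bearing at least one.

Finally, compare m and f between resting and stimulated groups, using independent cultures as replicates and the same scoring rules throughout. The effect on abundance is the stimulated mean minus the resting mean. As with any rinsed preparation, this describes vesicles attached at imaging. She can go ahead with the stacks she has.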